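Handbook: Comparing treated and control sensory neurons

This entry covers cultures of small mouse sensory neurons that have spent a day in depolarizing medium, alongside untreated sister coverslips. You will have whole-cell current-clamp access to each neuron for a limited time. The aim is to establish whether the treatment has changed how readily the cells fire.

1. Record within an hour of washout, since the effect may reverse. Note resting potential and input resistance, then hold at −60 mV so that cells start alike.
2. Give every cell 1 s current ramps, raising the peak by 10 pA until it fires reliably or you reach 1 nA. Slow depolarization lets sodium channels inactivate, which probably explains why it exposes lost excitability.
3. Find step rheobase, the smallest square pulse evoking a spike, using 1 s pulses in 10 pA increments. This value alone can look normal because a sudden onset can outrun inactivation.
4. Count spikes at one, two, three and four times step rheobase. Groups may separate only at the top.
5. Confirm that ramp nonresponders still spike to steps, which rules out a failed recording. Keep them, censored at 1 nA, because discarding the least excitable cells understates the effect.
6. Report ramp rheobase and the fraction responding as your main outcomes. Compare fractions with Fisher's exact test, then recheck rheobase among responders alone to see whether they also shifted.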